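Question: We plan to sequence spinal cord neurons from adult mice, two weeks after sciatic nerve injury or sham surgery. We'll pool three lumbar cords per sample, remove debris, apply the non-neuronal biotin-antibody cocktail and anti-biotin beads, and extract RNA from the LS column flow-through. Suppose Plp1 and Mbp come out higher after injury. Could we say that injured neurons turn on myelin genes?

Best answer: Nothing in your workflow recognises the cell you want. A cell qualifies simply by avoiding capture, so any weakly labelled bystander qualifies too. Bulk RNA then averages over the mixture, and cannot distinguish more transcripts per cell from more cells of another kind.

Your two genes are abundant in oligodendrocytes, which are plentiful in cord. If injury changes how many survive dissociation or escape the magnet, both genes could rise while the neurons stay exactly as they were. That result alone wouldn't support your claim.

In adult mouse brain, this cocktail can deliver 90% purity or better, yet it can also let oligodendrocytes or endothelial cells through. Experience differs between labs, and I'm extrapolating to cord, so test it before committing your cohort.

Run pilot samples from both conditions, with RT-qPCR for Olig2, Pecam1 and Cldn5 against Map2 and Tubb3. Substantial Olig2 would point to oligodendrocyte carryover, in which case try anti-O4 MicroBeads before the cocktail. If the endothelial markers persist, start with 10 µL of CD31 MicroBeads added with the 20 µL of anti-biotin beads. Neither fix is guaranteed, so look for the relevant marker to fall relative to Map2.

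Measure recovery as well, since adult preparations range from around 24,000 cells to 450,000 or more. If you can't get about 100 ng of RNA per sample, use one low-input method for both groups.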